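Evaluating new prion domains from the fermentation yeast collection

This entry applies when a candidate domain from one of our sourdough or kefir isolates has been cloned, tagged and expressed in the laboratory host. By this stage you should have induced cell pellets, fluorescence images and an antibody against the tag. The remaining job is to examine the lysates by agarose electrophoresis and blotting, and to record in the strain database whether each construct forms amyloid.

Amyloids differ in how they respond to hot SDS. Some dissolve, some partly survive, and some enter agarose only after boiling. Requiring a smear that disappears with heat therefore misses the most resistant ones.

1. Prepare every construct separately, with a soluble control and a heat-sensitive amyloid control. Different lengths of one protein can behave differently.
2. Centrifuge lysates for 10 minutes at 1,600 g. Harder spins risk removing large aggregates.
3. Mix with Tris-acetate-EDTA sample buffer containing glycerol, to final concentrations of 1% SDS and 50 mM DTT. The detergent dissolves liquid condensates without heating.
4. Split each mixture. Leave one tube at room temperature and put the other in boiling water, both for about 7 minutes. Each treatment can reveal polymers that the other hides.
5. Run the tubes in neighboring lanes on 1.8% agarose with 0.1% SDS. Keep the wells on for transfer so that trapped protein can be seen.
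6. Verify that the boiled amyloid control became monomer. Otherwise, surviving smears could reflect poor heating.
7. **Record a polymer smear in either lane as evidence of amyloid.** Enter it as conventional if boiling removes it. Enter it as heat-resistant if it persists or appears only after boiling, even when the unheated lane shows nothing, monomer alone or signal in the well.
8. Record monomer alone in both lanes as "not detected," with the strain and expression conditions, because some domains need an existing prion to nucleate. If neither lane has migrating protein, investigate expression, clearing and transfer before making an entry.
9. Examine positives in cells, since detergent resistance does not establish structure. Look for thioflavin T staining and survival for 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Use both tests, as gel-like condensates can also resist hexanediol.

The heat-resistant patterns are known qualitatively from one Sup35 ortholog, and their prevalence is unknown. Step 9 matters most when you encounter them.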